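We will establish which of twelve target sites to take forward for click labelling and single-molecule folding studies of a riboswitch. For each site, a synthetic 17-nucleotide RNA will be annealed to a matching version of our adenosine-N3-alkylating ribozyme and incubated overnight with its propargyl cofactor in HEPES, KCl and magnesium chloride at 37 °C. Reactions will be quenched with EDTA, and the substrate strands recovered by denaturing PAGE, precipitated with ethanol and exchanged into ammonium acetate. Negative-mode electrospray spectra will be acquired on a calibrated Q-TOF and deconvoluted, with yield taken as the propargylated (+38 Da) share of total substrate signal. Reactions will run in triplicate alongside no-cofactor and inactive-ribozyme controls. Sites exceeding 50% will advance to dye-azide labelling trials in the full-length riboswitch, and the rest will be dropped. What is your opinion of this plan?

The assay depends on the modified adenosine surviving from the moment it forms until it reaches the detector. Alkylation at N3 leaves the base positively charged and weakens its glycosidic bond. Ribose makes it more durable than the equivalent DNA lesion, but your product faces a night at 37 °C, a warm denaturing gel, elution and finally a heated electrospray source. Each offers a chance to lose propargyladenine, while unreacted substrate passes through largely unharmed.

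Hydrolysis would leave an abasic strand about 117 Da lighter than the starting RNA, and base elimination in the source would give one about 135 Da lighter. Abasic strands can also break and disappear from the excised band, while alkaline conditions may open the modified ring. None of these products counts as +38 Da, so an efficient site could fall below 50%. Neither control would reveal the extent of this loss, because neither contains the fragile adduct.

You could argue that a lost alkyne is useless for labelling anyway. That holds for decay during the incubation, but losses in the gel or spectrometer need not occur in RNA that goes straight to a click reaction.

Other concerns seem smaller. One propargyl group and one charge should change the ionisation of a 17-mer only modestly. A potassium adduct also adds about 38 Da, but ammonium exchange suppresses it and the no-cofactor control would expose any remainder. Accessibility in the folded riboswitch is tested at your next stage.

I would run the screen with two precautions before dropping any site. First, keep the workup cool and the source gentle, and track the base-loss peaks as evidence of alkylation. Second, for sites below the cutoff, desalt a fresh reaction aliquot, click it immediately to a bulky azide, and advance any site whose gel-shifted fraction exceeds 50%. I am fairly confident that the present readout risks underestimating yield, though much less sure whether the loss is large enough to change your shortlist.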